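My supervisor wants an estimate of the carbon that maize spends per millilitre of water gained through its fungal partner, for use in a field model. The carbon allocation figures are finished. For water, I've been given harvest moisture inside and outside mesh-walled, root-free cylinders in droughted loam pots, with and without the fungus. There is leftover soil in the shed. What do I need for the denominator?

Normally I'd multiply the treatment difference in volumetric moisture by cylinder volume, but that may count water a field plant would get for free. Drying loam can disconnect from mesh and strand water in controls, while hyphae apparently bridge the break. My denominator would be inflated, making fungal water look too cheap.

So I'll pack the leftover soil, fungus-free and at pot density, into replicate 5 cm cores, half with mesh across the middle. After saturation they'll evaporate while I weigh them twice daily and log tensiometers 1.25 cm either side. A wider potential gap with mesh at similar flux means a barrier.

Through the retention curve, each pot's outside moisture becomes an upper reading, and the matching lower readings become two predicted cylinder moistures. Controls ought to follow the mesh prediction. Only colonized depletion beyond the no-mesh prediction belongs in my denominator. If that is indistinguishable from zero, given scatter, distance and drying rate, I can't report a ratio.

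The mechanism rests on slim evidence, and benefits through soil structure would need separate intact cores.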